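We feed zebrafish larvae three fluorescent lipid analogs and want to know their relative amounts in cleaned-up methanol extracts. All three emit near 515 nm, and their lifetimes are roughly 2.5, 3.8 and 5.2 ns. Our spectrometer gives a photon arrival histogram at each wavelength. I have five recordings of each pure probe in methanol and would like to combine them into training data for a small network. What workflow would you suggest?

The main decision is to normalize each wavelength separately. With probes so close in color, one factor for the entire recording leaves the network leaning on tiny spectral features. An extract that differs slightly from your standards can then seem to lack a lipid that is really there.

1. Subtract blanks, trim the histograms to begin at their peaks, and express each standard per unit concentration at equal exposure.
2. Add the standards in proportions covering every composition, rotating through your five replicates. Keep their natural brightness at this stage so the labels stay correct.
3. Find the weak wavelengths where replicate lifetime fits scatter, and delete those from all data. Rescaling them would only boost noise.
4. In every sum and every extract, divide each histogram by its peak height, read from a smooth curve through that recording's maxima. Flatten the results for the network.

Regard this as a lightly tested default. Spike unlabeled larval extract with known probe ratios and compare it against whole-recording normalization. Simulated validation cannot expose the bias you are trying to avoid.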